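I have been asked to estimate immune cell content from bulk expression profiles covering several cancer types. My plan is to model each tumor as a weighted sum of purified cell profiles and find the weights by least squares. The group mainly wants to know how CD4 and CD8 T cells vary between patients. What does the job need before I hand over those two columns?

It needs a look at how the columns relate. In a few cancers they come out anticorrelated, probably because extremely overexpressed genes move signal between two similar references. This is known for TCGA thyroid carcinoma and uterine carcinosarcoma RNA-seq with microarray references, so I must check whether it applies here.

I will batch-correct tumors and references together, keep one of any cell types correlated at 0.9 or above, and drop every signature gene in any reference's top 1% by expression. Then I will run nonnegative least squares within each cancer type and calculate Pearson's r between CD4 and CD8 across tumors.

That trimming misses genes that are extreme only in tumors. So at r ≤ -0.3, I will find each tumor's most expressed remaining signature gene, delete that whole set from all tumors and references, and refit until r exceeds -0.3, making sure subset markers survive.

This is workable, though not shown to improve accuracy. The final r validates nothing because I selected it, and subset conclusions need staining. I will prune only the flagged cancers and report the deleted genes with both correlations.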